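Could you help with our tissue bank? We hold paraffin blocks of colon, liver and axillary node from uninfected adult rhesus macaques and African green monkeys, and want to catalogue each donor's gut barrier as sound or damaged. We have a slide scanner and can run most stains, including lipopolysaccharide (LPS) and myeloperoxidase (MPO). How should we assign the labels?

You want one grading rule to cover two populations, so consider what else could move the grade. When a score responds to an incidental trait, the group richer in it gets singled out. In brain imaging, a smoothing method that follows anatomy can win an accuracy contest merely because it averages fewer image points, and anatomy takes the credit.

Your two stains reflect uptake, retention and resident cells as well as leakage, and leakage would take all the blame. Healthy green monkeys carry more colonic LPS and MPO than healthy rhesus, overlapping some chronically SIV-infected rhesus, while their epithelium is continuous and their peripheral nodes have almost no LPS. The reason is unsettled and the data are few, but a rhesus cutoff would have you cataloguing good donors as damaged.

Build a separate reference range for each species, averaging 9–12 fields at 200× per animal. Then stain claudin-3, trace three or four stitched stretches at 100×, and record damaged length as a percentage of the total. Finally, stain the nodes for LPS and E. coli. Label a donor damaged when staining above its species' range comes with breaks and positive nodes. With unbroken epithelium and clean nodes, label it sound even if the colon stains heavily.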